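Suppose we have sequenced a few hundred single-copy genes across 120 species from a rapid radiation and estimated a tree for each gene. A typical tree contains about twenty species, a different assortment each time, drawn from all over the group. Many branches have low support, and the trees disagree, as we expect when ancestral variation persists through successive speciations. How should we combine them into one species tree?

Count the absences first: here, about 83% per gene. Noisy trees tempt us toward hybrid weighted ASTRAL, which beats unweighted ASTRAL-III when 20–60% of species are randomly missing. Around 80%, that advantage can reverse. So run Asteroid and unweighted ASTER alongside ASTRAL-III, and flag conflicting clades. Why three? ASTRAL-III itself can falter above 90%. Pattern matters too: were each gene confined to a clade, we would prefer support-weighted ASTRID. The threshold rests on thin evidence, so test close calls by simulating your own gaps.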